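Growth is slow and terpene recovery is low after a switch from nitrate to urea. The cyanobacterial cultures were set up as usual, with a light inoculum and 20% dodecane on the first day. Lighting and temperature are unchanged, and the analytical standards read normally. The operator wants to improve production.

Suspect the overlay, even if it was safe on nitrate. Dodecane can stunt dilute urea cultures, and the lost production outweighs the vapor caught early. Restart and allow about 72 hours of growth before adding it. Because this remedy is established in only one strain, include immediate-addition and no-overlay flasks, with three of each treatment. Divide overlaid growth by no-overlay growth. If the ratio remains low after waiting, try adding later or inoculating more densely. Choose by total product per culture volume, and retest after every medium change.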